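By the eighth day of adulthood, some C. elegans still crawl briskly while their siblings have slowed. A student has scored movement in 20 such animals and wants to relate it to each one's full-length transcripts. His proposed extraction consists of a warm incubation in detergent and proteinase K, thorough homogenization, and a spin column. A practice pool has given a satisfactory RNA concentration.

A good concentration says little about RNA length. The incubation can fragment transcripts without reducing their total mass, and homogenizing afterward comes too late. Uneven damage could then resemble differences in aging. The remedy is to omit digestion altogether: drop each whole worm into RLT containing 1% beta-mercaptoethanol, bead-mill it straight away, and purify the supernatant on silica. Nucleases are inactivated as the tissue opens, preserving RNA at little cost in yield. Older animals need their own pilot, using pools of about 30 and aiming for an RNA Quality Number of 8 or more.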